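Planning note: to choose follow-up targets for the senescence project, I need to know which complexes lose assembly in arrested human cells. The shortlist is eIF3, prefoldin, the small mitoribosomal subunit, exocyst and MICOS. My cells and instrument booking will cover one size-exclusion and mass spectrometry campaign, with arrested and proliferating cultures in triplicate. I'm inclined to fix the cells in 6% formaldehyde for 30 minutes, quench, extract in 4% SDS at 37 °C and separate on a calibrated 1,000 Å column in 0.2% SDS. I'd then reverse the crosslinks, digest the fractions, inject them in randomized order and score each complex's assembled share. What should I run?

My assembled share would really measure how often a subunit becomes covalently tied to something large. SDS extracts well, but it also dismantles every contact that formaldehyde misses, so an intact complex with few suitably placed reactive residues could run as free subunits in both conditions. I can't predict which of my five would suffer, and a false negative would cost me a target.

Formaldehyde also joins proteins to RNA and to bystanders. At 6% for 30 minutes, it could tie eIF3 into translating material and lock the mitoribosome and MICOS into crowded mitochondrial networks that pellet or run in the void. Arrested cells differ in size, translation and mitochondrial content, so capture could change while assembly stays constant. Triplicates and randomized injections would preserve that bias. Incomplete reversal worries me less, since enough unmodified peptides should remain for quantification.

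Do these targets need fixing at all? Prefoldin, eIF3 and the small mitoribosomal subunit are stable particles, and exocyst should largely survive gentle extraction, though it may split into its two halves. MICOS needs detergent, but digitonin should keep much of it together. Some dissociation after lysis remains a risk, although recognizable subcomplexes would be easier to interpret than a crosslinked smear. Digitonin adds apparent mass, and the magnesium that stabilizes mitoribosomes also preserves larger ribosomal assemblies, so subunit co-elution is a better guide than calibrated size.

I'll run the campaign as native size exclusion, extracting unfixed cells cold in about 1% digitonin with near-physiological salt and 5 mM magnesium, and using an SDS-free 1,000 Å column with dilute digitonin in the same buffer. I'll also measure each sample's input and pellet so that poorer extraction cannot pass for lost assembly. Follow-up goes to complexes whose subunits consistently move from a shared peak into smaller species at comparable recovery.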